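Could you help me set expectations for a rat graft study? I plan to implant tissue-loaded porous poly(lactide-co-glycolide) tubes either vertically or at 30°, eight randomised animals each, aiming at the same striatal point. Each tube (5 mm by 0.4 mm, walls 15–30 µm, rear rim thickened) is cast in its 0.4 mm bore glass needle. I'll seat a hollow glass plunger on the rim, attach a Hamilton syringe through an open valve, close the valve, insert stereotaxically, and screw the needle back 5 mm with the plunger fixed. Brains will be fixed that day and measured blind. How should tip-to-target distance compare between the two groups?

I'm thinking first about what withdrawal over a fixed plunger assumes. It suits solid pellets and rods, which slide freely and tolerate compression. A thin porous tube cast against glass is less forgiving, so could it stick and crumple?

A 20 µm wall has a cross-section of about 0.025 mm². Taking a rough strength of 1 MPa, it could bear around 25 mN, or about 4 kPa of shear over its outer surface. A dry bond could exceed that, but a tissue-loaded tube is wet, and water weakens the polymer's grip on glass. The thickened rim spreads the load, the close bore prevents sideways bowing, and the emerged length no longer feels needle drag. The closed valve also helps hold the contents still. I'd confirm release in gel, but clean delivery seems likelier, and any drag should be nearly independent of angle.

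Could tilting itself matter? A 1° error over 6 mm gives only about 0.1 mm, comparable to ordinary stereotaxic scatter.

I therefore expect similar tip-to-target distances in both groups, roughly a few tenths of a millimetre, with perhaps slightly more scatter at 30°. I'd re-zero the needle after tilting and reconstruct tips in three dimensions, since oblique sections can disguise the true end.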